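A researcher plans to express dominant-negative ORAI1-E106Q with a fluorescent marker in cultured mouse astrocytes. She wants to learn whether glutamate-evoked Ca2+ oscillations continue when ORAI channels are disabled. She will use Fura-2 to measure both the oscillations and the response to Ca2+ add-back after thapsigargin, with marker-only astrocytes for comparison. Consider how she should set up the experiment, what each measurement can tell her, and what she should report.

She should judge the block in the glutamate recordings themselves, by comparing mutant cells with cells whose Ca2+ entry has been shut off.

**1. How should she run that comparison?**

First, she finds a glutamate concentration at which most marker-only astrocytes keep oscillating in Ca2+-containing buffer. Second, she identifies mutant-expressing cells by their marker. Third, she records control and mutant cells for 15 minutes, each with and without 5 µM Gd3+. Fourth, she verifies that all four groups fire an initial spike and that Gd3+ makes the controls run down, troubleshooting if either fails. Finally, she counts spikes over the same late interval in each group.

An ORAI1/2/3 triple knockout is an alternative reference, but knocking out ORAI1 alone leaves two isoforms. She should also avoid 1 mM Gd3+, which stops Ca2+ leaving the cell and so supports spikes without entry.

**2. Why would a flat add-back be insufficient?**

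The add-back compares maximal store-operated entry only down to its detection limit. In HEK293 cells, pore mutants flatten it but merely weaken carbachol oscillations, even though removing all three ORAI isoforms makes those oscillations die away. Influx too faint for Fura-2 is the likely explanation, though an ORAI route opened by agonist independently of stores could also account for it. In HSG salivary cells, by contrast, E106Q stops most carbachol spiking. Neither cell type settles what astrocytes will do with glutamate, so she must test them directly.

**3. What should she report?**

If Gd3+ cuts late spiking in mutant astrocytes, entry was still contributing, although this does not reveal its route. She should report partial block and should not call the surviving spikes ORAI-independent. If the mutant astrocytes run down like Gd3+-treated controls and Gd3+ has no added effect, she should report functionally complete block at that dose and expression level.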